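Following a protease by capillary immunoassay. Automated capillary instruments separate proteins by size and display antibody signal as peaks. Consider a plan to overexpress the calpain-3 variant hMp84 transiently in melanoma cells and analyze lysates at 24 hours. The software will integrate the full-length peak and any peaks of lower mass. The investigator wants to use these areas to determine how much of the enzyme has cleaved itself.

A peak's area measures the amount of a fragment without identifying the enzyme that made it. On Western blots of A375 and HT-144 melanoma cells, overexpressed hMp84 gives similar fragments whether or not its active site works. Those fragments are in the sample, so changing the instrument does not resolve their origin. Dividing fragment area by total area would count them all as autolysis.

The necessary comparison is with hMp84 C42S, in which serine replaces the catalytic cysteine. Verify this mutant by sequencing and transfect it into the same cells in parallel with wild type and empty vector. At 24 hours, collect attached and floating cells separately and retain both, because wild type causes detachment. Analyze all samples in one run, check loading, and overlay the traces.

A peak that persists in C42S does not require the construct's own activity. A peak confined to wild type depends on that activity, either directly or through the resulting cell death. The investigator should expect largely shared peaks, report their areas as fragment abundance, and calculate no percentage of autolysis from them.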